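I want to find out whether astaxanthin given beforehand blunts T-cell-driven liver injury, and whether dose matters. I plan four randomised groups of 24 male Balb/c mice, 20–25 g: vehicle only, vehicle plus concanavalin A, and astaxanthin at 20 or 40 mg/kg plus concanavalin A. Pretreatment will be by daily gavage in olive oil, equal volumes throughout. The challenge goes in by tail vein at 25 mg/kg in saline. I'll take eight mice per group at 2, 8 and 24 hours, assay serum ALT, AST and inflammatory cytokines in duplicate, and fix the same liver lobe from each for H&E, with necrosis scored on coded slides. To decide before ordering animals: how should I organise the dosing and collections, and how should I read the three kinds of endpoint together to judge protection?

If this experiment misled despite healthy vehicle controls and clear concanavalin A injury, one hidden cause could be incomplete tail-vein delivery. A partly injected mouse looks protected on all three endpoints. Failures would have to cluster by treatment to create false protection, which is unlikely with interleaved injections and faulty injections recorded immediately.

Another cause could be selective loss of the sickest mice, since 25 mg/kg is a substantial challenge and potency varies by lot. Several losses among eight would distort the 24-hour comparison, usually understating protection, but earlier collections should be much less affected. Assign collection times beforehand, set humane endpoints and count losses as outcomes.

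Astaxanthin's colour could also interfere with enzyme assays, but its low serum concentration, further diluted for measurement, is very unlikely to mimic a severalfold ALT reduction and could not explain reduced necrosis.

The design is sound with 96 mice. A reasonable schedule is 14 daily gavages at 5 mL/kg, using fresh, light-protected suspensions of 4 and 8 mg/mL, with olive oil alone for both control groups. Challenge at a fixed interval after the last gavage, such as two hours, using one concanavalin A lot and giving the vehicle-only group intravenous saline. Run balanced morning cohorts, staggering injections so that each terminal bleed and liver collection falls on time, and avoid haemolysis.

Compare groups within each time point. TNF-α and IL-2 are most informative at 2 hours, IFN-γ and IL-6 at 2 to 8, transaminases at 8 and 24, and necrosis at 24. Lower ALT and AST together with less necrosis establish protection. Lower early cytokines additionally suggest dampened immune activation, whereas unchanged cytokines suggest protection further downstream. Cytokine reductions alone are insufficient, and benefit that disappears by 24 hours suggests delay. Judge dose dependence by comparing 40 directly with 20 mg/kg, recognising that eight mice may miss a modest difference.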